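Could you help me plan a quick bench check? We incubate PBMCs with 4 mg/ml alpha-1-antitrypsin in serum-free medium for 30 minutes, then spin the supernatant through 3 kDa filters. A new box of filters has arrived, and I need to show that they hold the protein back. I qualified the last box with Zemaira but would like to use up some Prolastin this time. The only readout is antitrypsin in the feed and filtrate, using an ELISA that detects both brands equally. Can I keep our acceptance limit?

Yes, keep the limit and use the Prolastin. The brand matters when filtrates go onto LPS-stimulated cells, because IL-1β suppression follows the protein's free Cys232 thiol, which is scarce in Prolastin. Your only endpoint is protein retention. Both products contain a protein of about 52 kDa, far above the membrane cutoff whether that cysteine is free or capped, so the usual qualification will do.

1. Take several units from different parts of the box and rinse them as the manufacturer directs.
2. Prepare one pool of supernatant, save some as the feed sample, and load equal volumes into the units. Run medium alone through another unit as a blank.
3. Spin at your normal speed, time and temperature.
4. Dilute the feed into the ELISA's working range, and assay the filtrates with as little dilution as the kit allows.
5. Correct for dilution and calculate percentage passage as 100 × filtrate concentration / feed concentration.

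Where nothing is detectable, report an upper bound based on the detection limit. Accept the box if the sampled units meet your existing specification.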